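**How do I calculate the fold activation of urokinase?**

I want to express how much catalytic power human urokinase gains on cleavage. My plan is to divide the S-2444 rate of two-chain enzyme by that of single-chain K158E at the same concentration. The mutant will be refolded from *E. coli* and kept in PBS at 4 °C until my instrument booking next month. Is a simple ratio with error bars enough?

When a precursor is nearly inactive, a trace of active enzyme can supply most of its signal. That would inflate your denominator and shrink your ratio.

Your month of waiting matters here. Refolded wild type, refrigerated that long at 1–3 µM without inhibitor, becomes about ten times as active. K158E resists plasmin, but its reading also creeps up, by roughly a tenth of the wild type's absolute gain. The cause of that smaller rise is unsettled.

Put the mutant into 10 mM benzamidine once it is purified. On the day of your booking, take the inhibitor out by size exclusion, since any left behind would slow the reaction and exaggerate the ratio. Measure straight away with 100 nM protein and 50 µM S-2444 at pH 7.4 and 37 °C, and subtract the blank.

The column cannot separate the two forms, which have essentially equal masses, and even fresh precursor could contain active enzyme. Your denominator is therefore a maximum. Report the result as "fold activation is at least the two-chain rate divided by the K158E rate".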